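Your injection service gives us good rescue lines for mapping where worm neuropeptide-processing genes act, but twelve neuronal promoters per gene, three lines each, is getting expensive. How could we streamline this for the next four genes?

I'd test in stages and let each result choose the next promoters. Start each gene with its own promoter and a pan-neuronal one such as rab-3, adding an intestinal construct if expression suggests it. Only subdivide the nervous system once pan-neuronal rescue works.

Convertases often rescue only from particular neurons, but sometimes work from distant tissues, possibly through secretion. Check your phenotype by including intestine and muscle in their first round, scored against non-transgenic siblings. If either rescues well, more neuronal promoters may tell you little, so switch to tissue-specific knockouts.

Otherwise, use CeNGEN to choose three or four broad groups, for example unc-17 for cholinergic, eat-4 for glutamatergic, unc-47 for GABAergic and osm-6 for ciliated neurons, and follow up only the positives. That usually means six to ten constructs per gene. If you expect just one small group to matter, pooling three or four narrow promoters per injection is a good alternative.

Keep the promoters in a modular vector set, so that each gene needs just one cDNA clone with an SL2 fluorescent reporter. Screen two lines per construct, and get a third for disagreements and key results. If you'll study more genes later, cGAL is worth considering, because you make one UAS effector per gene and cross it to existing drivers, trading injection fees for crossing time.

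Processing enzymes can rescue from several cell groups, particularly when overexpressed, so keep the DNA low, around 5 to 10 ng/µl. Spend some of the savings confirming the final site with a single-copy rescue and a cell-specific knockout, since rescue alone doesn't show where the enzyme is normally needed.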